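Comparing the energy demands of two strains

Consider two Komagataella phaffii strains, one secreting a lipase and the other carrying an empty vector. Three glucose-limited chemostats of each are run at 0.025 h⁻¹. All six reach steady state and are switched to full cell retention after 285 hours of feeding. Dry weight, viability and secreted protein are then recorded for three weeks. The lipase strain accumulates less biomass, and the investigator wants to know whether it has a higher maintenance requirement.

Before attributing a retentostat difference to the strain, compare the time each culture spent in the preceding chemostat. In recombinant K. phaffii, extending this slow phase from about seven volume changes to about eleven can nearly double maintenance, although the evidence is narrow. Here every culture received 0.025 × 285, or about seven, volume changes. The phase was both limited and matched, so the ordinary comparison is appropriate.

Fit each biomass curve using qS = μ/YXS + mS + qP/YPS. The terms qS and qP are glucose uptake and production per viable biomass, μ is growth rate, and mS is maintenance. Take the maximum biomass yield YXS from slow chemostats of the same strain, and use the maximum product yield for YPS. Include death when calculating growth, since the filter retains dead cells. Keep the production term, or glucose spent on lipase will be counted as maintenance.

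Then compare the three estimates for each strain. If they differ by more than replicate scatter can explain, and routine feed and filter checks pass, report a strain difference under these conditions.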